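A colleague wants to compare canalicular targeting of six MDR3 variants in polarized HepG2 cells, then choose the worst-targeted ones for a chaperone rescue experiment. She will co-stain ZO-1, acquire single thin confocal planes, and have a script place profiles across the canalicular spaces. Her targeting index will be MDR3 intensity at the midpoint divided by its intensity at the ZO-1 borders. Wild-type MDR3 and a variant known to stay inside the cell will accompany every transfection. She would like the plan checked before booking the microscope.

The controls are well chosen, but the index should not decide which variants go forward without being tested. It is a center/junction ratio, and that ratio misses Bsep internalization in duct-ligated rat liver. Center/cytoplasm picks up the change there, while junction/cytoplasm separates the groups more sharply. The center may confuse empty lumen with transporter-depleted microvilli, or the junction ratio may benefit from altered canalicular shape.

MDR3 variants in a cell line need not follow the same order, so I suggest a short pilot.

1. Image a few independent transfections of wild type and the intracellular variant with 0.1 µm pixels. Have the script draw perpendicular profiles, 8 µm by 0.3 µm, across straight, unbranched canalicular segments.

2. Judge profiles only by ZO-1. Look for flat tails and two peaks whose heights match within 15%, with a valley below 20% of the weaker one. A spacing of 0.8–2.5 µm is workable in liver, but HepG2 lumens are often rounder and wider, so check the geometry and fix the limits before looking at MDR3.

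3. Order the passing profiles by symmetry and valley depth, counted equally, and take the best 20–30 per image. Skipping this can produce a junction-ratio difference between two controls, which you might mistake for a targeting defect.

4. Ignoring the midpoint, add MDR3 from both sides in 0.5 µm windows on the ZO-1 peaks (M), 0.5 µm windows in the neighboring cytoplasm (N), and 1 µm windows farther into the cells (F).

5. Calculate M/(N + F) first. Lower values mean less MDR3 at the border relative to the cell interior. Then calculate center/cytoplasm and whole-profile variance from those same lines.

Replace the planned index with whichever of these three best distinguishes the intracellular variant from wild type while giving consistent wild-type replicates, and use it to choose the variants for rescue.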